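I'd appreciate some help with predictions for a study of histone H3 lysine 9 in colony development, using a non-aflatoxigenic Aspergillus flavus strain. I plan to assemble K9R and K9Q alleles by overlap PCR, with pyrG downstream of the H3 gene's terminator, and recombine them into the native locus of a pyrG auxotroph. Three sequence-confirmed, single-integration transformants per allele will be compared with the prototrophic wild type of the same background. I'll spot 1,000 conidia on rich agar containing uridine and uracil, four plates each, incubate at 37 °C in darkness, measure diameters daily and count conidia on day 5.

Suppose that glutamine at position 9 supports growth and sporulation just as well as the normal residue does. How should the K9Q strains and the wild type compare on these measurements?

If glutamine works as well as lysine at position 9, any remaining difference would have to come from how the strains were built. The main candidate is pyrG, which your mutants carry beside H3 and your wild type does not.

A marker away from its usual locus can be expressed too weakly to restore full pyrimidine synthesis, which could slow growth or reduce conidiation. That matters most when the fungus has to make all its own pyrimidines. Your plates contain both uridine and uracil, so salvage should cover a modest shortfall, and your transformants will already have expressed enough pyrG to grow under selection. I would expect little effect on this medium.

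The insertion could also disturb expression of H3 itself. To change colony size or spore yield, it would have to alter histone supply appreciably. However, you are keeping the native locus and promoter and placing the marker beyond the terminator, which preserves the transcript and its 3′ processing signals. A small local effect is possible, but nothing in this design suggests a large one. A strain with wild-type H3 and the same pyrG insertion would test this directly if you later needed to attribute a phenotype, since all your transformants share that insertion. Its absence doesn't change the prediction here.

Under your supposition, the K9Q strains should look essentially like the wild type. Daily diameters and radial growth rates should overlap, and day 5 conidial counts should agree within ordinary plate-to-plate variation, whether expressed per colony or per unit area. Expect the counts to scatter more than the diameters, with no consistent shift across the three transformants.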